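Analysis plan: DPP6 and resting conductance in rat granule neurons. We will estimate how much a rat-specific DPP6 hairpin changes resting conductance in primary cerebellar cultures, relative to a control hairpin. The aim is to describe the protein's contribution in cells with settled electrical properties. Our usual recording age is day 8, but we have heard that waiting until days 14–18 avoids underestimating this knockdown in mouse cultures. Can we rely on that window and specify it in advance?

We will treat days 14–18 as a candidate window and confirm it in a pilot. In mouse granule neurons, recording at 8–10 days gives a much smaller conductance change than recording at about two weeks, and age matching does not recover the later size. Waiting until days 14–18 works for that knockdown in those cells, although some other window could be better still. With a different species and hairpin, our cultures might need the same wait, a longer one or none.

The pilot will use sister cultures from a single rat preparation. We will measure resting conductance in roughly ten cells per hairpin at days 8–10 and another ten per hairpin at days 14–18. We will calculate the difference between group means separately for each age, along with the change in the control mean between ages.

Days 8–10 will be adopted only if the group difference and the control values are each similar across ages. If the difference increases or the controls move, we will try days 14–18 first for the main estimate.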